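A starch-free control diet made with about 45% dextrose gives dogs diarrhea. They eat less and lose weight, and compared with dogs on corn diets, they have higher fecal pH, about 70% lower short-chain fatty acids and a very different microbiota. Read against that control, the starch diets seem to deliver a large prebiotic benefit. Yet differently processed versions of one corn recipe, with roughly 0.5–2% resistant starch by assay, give similar total short-chain fatty acids and nearly the same microbiota. Fecal pH and fatty acid proportions do differ among them, but not in order of resistant starch content. Taking the control at face value risks crediting resistant starch with the difference between sick and healthy animals.

This is known to happen in Beagles. The experiments at risk are feeding trials that replace starch with a large amount of sugar and then measure gut outcomes. Be alert when control stools are loose, or when the test diets resemble one another and all differ sharply from the control.

The dextrose probably draws water into the intestine, and the resulting diarrhea is the likely source of the fecal changes. Alternatively, removing the corn could deprive gut bacteria of both fiber and resistant starch, changing the feces even without diarrhea.

Results differ between labs, so check both your control and the effect of resistant starch in your own animals. Before the main trial, feed the control to a few animals for up to two weeks, comparing stool scores, fecal dry matter, intake and weight with those on their usual diet. On a scale from 1 (liquid) to 5 (hard), aim for 3.5–4, and stop if stools repeatedly score below 3 or intake and weight fall.

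If the control fails, the first thing to try is replacing the dextrose with pregelatinized starch. This is not a proven fix, so put the new diet through the same check. In the main trial, keep recording tolerance for every diet. A workable design is to include several levels of resistant starch, measured in the finished foods, and compare every pair of diets, which shows whether the control alone drives the differences.

Do not assume that a lower dextrose level is safe, or that these findings carry over to other sugars, breeds, species or sources of resistant starch. In those cases too, pilot the control and measure the starch's effect directly.

If your control is well tolerated, keep it. If it causes diarrhea, reformulate before starting. If the data are already collected, report the diarrhea, analyze the tolerated diets separately and base your conclusions about resistant starch on them.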